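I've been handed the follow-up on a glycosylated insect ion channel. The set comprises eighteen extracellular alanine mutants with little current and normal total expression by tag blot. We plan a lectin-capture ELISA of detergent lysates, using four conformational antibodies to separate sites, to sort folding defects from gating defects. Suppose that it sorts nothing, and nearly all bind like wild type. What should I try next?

Most people would first ask whether the silent channels are made at all, but the tag blots answer that.

I notice instead that I'd be comparing function in one environment with structure in another. When a sample is processed for only one of two measurements, a mismatch may come from the processing. It could leave some molecules behind, or alter what the probes can reach.

Current comes from channels in a bilayer, whereas my folding verdict would come from solubilized material held by a lectin. For a membrane glycoprotein, that assay can miss many mutants that look misfolded by cell staining. The explanation is unknown, and I don't know that it extends to channels. But if it does, I'd label these as gating mutants and spend months recording from proteins with a structural problem. Adding antibodies to the same ELISA would leave that possibility open.

So the next thing to change is how the antigen is presented, since binding in lysate can't establish an intact fold in the membrane. After confirming that lysate and antibodies were in the linear range, I'll stain all eighteen in fixed, permeabilized cells, aiming for a wild-type flow signal above five times background. I'll subtract mock and use one criterion for both formats, with all four antibodies below 50% of wild type meaning possible global misfolding. Flow isn't ground truth, and lost current doesn't prove misfolding, so reproducible disagreements will get a surface-delivery assay. Mutants that retain binding in both formats will be my first candidates for gating studies.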